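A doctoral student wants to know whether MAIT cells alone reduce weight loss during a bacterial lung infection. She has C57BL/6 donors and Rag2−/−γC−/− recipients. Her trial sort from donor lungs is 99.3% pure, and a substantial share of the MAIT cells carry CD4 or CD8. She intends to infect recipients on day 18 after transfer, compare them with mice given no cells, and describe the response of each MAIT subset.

A hasty result would credit MAIT cells with protection that conventional T cells might have supplied. In these hosts, contamination below 1% can approach a tenth of the T cells within two weeks.

**1. Can she remove the contaminants with anti-CD4 and anti-CD8 and still study every subset?**

Yes. Predicting a mostly double-negative graft assumes that bearing the target means permanent loss, which need not hold for a population that subsequently expands. A short, early course makes conventional T cells undetectable, yet eventual MAIT frequency barely changes and all three subsets remain in roughly wild-type proportions. Whether regrowth, lower sensitivity or altered coreceptor expression explains this is unknown.

**2. What steps should she follow?**

She should collect donor lungs seven days after bacterial priming, because naive mice have few MAIT cells. She then sorts live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, records their subset split, and injects 10^5 intravenously per host. On day 2, and again on day 5 or 6, she gives 0.1 mg of each antibody intraperitoneally. Dosing ends there. The graft needs at least two weeks from transfer to stabilise, so day 18 is suitable.

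**3. How will she know that it worked?**

Subset preservation rests on limited, descriptive evidence, so she should run a pilot with treated and untreated recipients. Tetramer-negative T cells should vanish with treatment, and the subset split should resemble both the input and the untreated grafts. She needs absolute counts, since removing contaminants raises the MAIT percentage without adding a single cell. If CD4 or CD8 staining is absent, she must exclude masking by leftover antibody before concluding that cells were lost. Hosts given antibody without cells will show whether treatment itself affects weight. Changing to higher doses, longer dosing, earlier sampling, other clones, other tissues or lymphocyte-replete hosts would require fresh validation.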